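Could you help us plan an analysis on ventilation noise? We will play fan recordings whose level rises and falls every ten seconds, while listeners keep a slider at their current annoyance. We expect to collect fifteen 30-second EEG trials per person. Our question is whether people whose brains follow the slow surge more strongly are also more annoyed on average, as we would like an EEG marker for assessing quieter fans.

Your spectral peaks will collect whatever repeats with the surge, including any brief responses and any activity tied to judging it. With tones at this rate, continuous loudness rating adds weak harmonics, while the transient-filtered fundamental is not reliably present. If fan noise behaves similarly, the usual harmonic sum could link annoyance to doing the task.

1. Add fifteen matching trials without the slider.

2. Remove transients throughout. Make s1 by applying a 0.5-second moving mean to each trial, s0. Make s2 by giving s1 a 2-second median filter, then Gaussian smoothing at 1-second full width at half maximum. Retain s0 − s1 + s2.

3. At Cz and surrounding electrodes, average log power across trials and score 0.1 Hz minus the mean of the bins on either side.

4. Compare conditions at every harmonic and the fundamental, before and after filtering. Keep slider-dependent harmonics as a separate outcome, and use unrated scores if the fundamental differs.

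5. Test the scores against zero across listeners. If they are at chance, report that there is no reliable slow response to serve as a marker. Otherwise, correlate them with mean annoyance.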